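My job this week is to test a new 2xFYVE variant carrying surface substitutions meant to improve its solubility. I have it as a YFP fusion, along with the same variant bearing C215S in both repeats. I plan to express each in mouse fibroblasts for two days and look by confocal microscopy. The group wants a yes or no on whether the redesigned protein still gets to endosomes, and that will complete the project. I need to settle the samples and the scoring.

Two days of a PI3P probe in fibroblasts rings a bell. In Balb 3T3 cells, that is enough for 2xFYVE to disperse the central Rab11a compartment, even though transferrin release carries on normally. If I were going to say where cargo travels or how recycling endosomes are laid out, I would have to load transferrin, stain Rab11a and compare central clusters with controls.

But what will my result actually claim? Only that this protein does or does not get onto endosomes. The ordinary probe still labels endosomes in cells that have lost the central cluster, so that loss would not change my yes or no. Standard localization images are enough.

On Monday I'll plate cells on coverslips, and on Tuesday I'll transfect the variant and its C215S partner side by side with the same amount of DNA. One coverslip stays untransfected for autofluorescence.

On Thursday I'll fix them together and stain endogenous EEA1 in far red. I want an independent endosome marker because a protein with an altered surface could aggregate, and dots alone would not tell me the difference.

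I'll set the laser and gain once, below saturation, and take stacks through a few dozen cells for each construct. I should pick cells by overall YFP brightness before inspecting their patterns, so that I don't favour the pretty ones. Then I'll shuffle the files, count the cells with YFP spots or rings on EEA1-positive structures, and draw a few line profiles. Two more transfections will show whether the pattern is reproducible.

The answer is yes if the variant concentrates on those structures while the mutant stays diffuse. If both form dots away from EEA1, I'll suspect aggregation and report no evidence of targeting.

That covers what the group asked for. I'll book the confocal for Thursday and run the simple comparison.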